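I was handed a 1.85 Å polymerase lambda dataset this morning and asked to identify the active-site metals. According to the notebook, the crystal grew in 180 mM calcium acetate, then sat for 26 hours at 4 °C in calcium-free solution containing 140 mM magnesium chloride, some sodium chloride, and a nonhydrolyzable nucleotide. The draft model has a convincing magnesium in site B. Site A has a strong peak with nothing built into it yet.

I cannot extend the site B assignment to A. The B metal may be replaced along with the nucleotide, while A can stay roughly three quarters calcium through a soak this long. Even product from a reactive nucleotide would only tell me that catalysis had happened sometime before freezing.

My candidates are calcium, magnesium, and sodium, and my first model will be 0.7 calcium with 0.3 magnesium. I will limit the total to one, keep B-factors close to the ligands' values, and refine B separately. That ratio has slim support, so I will also start from other splits and see whether they converge.

Magnesium alone should leave positive density or a suspiciously low B-factor if calcium remains. Refining calcium alone gives an occupancy p, from which I can estimate its share of a full site as (18p − 10)/8.

I will check loosely restrained distances against magnesium's 2.1 Å, remembering that 2.3-2.5 Å fits both calcium and sodium. An anomalous peak would favor calcium, but its absence counts only if I can see sulfur or phosphorus. Then I will report rounded occupancies.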